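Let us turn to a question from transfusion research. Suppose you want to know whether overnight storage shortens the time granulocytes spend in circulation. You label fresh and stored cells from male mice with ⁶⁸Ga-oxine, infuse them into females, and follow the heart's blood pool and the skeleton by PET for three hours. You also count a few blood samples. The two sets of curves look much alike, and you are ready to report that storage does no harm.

Ask yourself what the scanner sees. It sees gallium, wherever that gallium happens to be. Dying cells release it into blood, and some reaches bone, so a fragile preparation can look deceptively durable. Injecting killed cells would show you this, but your real curves would still be wrong.

The remedy is to get the released metal excreted. For gallium, give deferiprone, 26 mg/kg by gavage. For zirconium-89, you would choose deferoxamine, 50 mg/kg into muscle, alternating legs. Dose 30 minutes before the cells, so the chelator is waiting when leakage starts. The schedule is then three times daily until imaging ends, although your short session may finish before another dose is due. Put this in your animal approval.

Next, keep unchelated recipients for each preparation, because the difference estimates removable background. Their lung curves should match those of treated mice, while other organs may differ somewhat.

Might the drug pull label from healthy cells? Apparently it does not, but test yours. Compare retention in chelator and buffer, from 30 minutes out to your full imaging time, with detergent-lysed cells showing what release looks like. Also give some mice free gallium, with and without drug, since some background will remain.

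Now count the donor cells independently, here by Y-chromosome qPCR. Percent injected dose per gram equals 100 times cells per gram, divided by cells injected. Divide the area under your radioactive blood curve by the area under the qPCR curve, and look for a value near one. Curves can correlate beautifully while differing severalfold. Finally, at necropsy, count marrow apart from bone. True homing should persist under chelation.

Bear in mind that the evidence is thin, the doses are unoptimized, and qPCR validation covers only blood. Swallowed debris can still give signal. Covalent surface labels are untested, and poor kidney function or iron-sensitive biology may rule this approach out.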